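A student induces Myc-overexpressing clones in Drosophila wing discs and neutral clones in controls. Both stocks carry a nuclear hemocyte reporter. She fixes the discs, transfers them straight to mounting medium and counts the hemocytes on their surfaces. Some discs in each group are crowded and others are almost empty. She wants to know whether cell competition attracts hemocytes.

**1. Do these counts rule out recruitment?**

No. Unwashed discs carry a highly variable load of loose hemocytes, which can hide recruited cells that appear to grip more tightly. Washing selects between these populations.

**2. What should she do next?**

She should fix in 4% paraformaldehyde for 30 minutes at room temperature. She should then mount controls and a known recruiting genotype after each of zero to five 10-minute washes, rotating gently in PBS with 0.1% Tween-20. On a plot of counts against washes, she picks the point where controls are low and consistent but recruiting discs retain cells, probably three or four. Rough washing can strip both. She applies that protocol to fresh samples and reports wash-resistant hemocytes per disc, with wash number, duration and agitation.

**3. If controls lose more cells, has she introduced a bias?**

No. Unequal retention is the signal, and skipping washes would bury it again. Results differ among laboratories, however, so she should check her own curve and look for larger hemocyte nuclear areas, a proxy for flattening, on competing discs.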